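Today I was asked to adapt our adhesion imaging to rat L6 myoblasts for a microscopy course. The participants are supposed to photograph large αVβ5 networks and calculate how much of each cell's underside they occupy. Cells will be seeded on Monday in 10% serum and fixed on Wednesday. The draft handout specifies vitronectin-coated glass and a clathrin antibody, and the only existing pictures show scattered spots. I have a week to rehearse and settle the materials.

My main constraint is the two-day window. Vitronectin sounds right for this integrin, yet C2C12 cells need about ten days on it to build large networks. On fibrillar collagen I they need one to three, so collagen is my first candidate.

I will keep everything cold while adding one part 10× DMEM and one part 10× reconstitution buffer to eight parts collagen at 3–4 mg/mL (finally about 26 mM bicarbonate and 20 mM HEPES, pH 7.4). After a 3-minute spin at 9,000 g and 4 °C, I will spread the thinnest layer I can. It gets 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂, and must stay wet.

The handout's antibody would miss most of each network. Participants should trace connected αV and stonin1 staining that lacks paxillin, then divide its area by the cell footprint.

I am borrowing from mouse cells, where the timing evidence is only illustrative images. My rehearsal will therefore count network-bearing L6 cells on both surfaces after one, two and three days.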